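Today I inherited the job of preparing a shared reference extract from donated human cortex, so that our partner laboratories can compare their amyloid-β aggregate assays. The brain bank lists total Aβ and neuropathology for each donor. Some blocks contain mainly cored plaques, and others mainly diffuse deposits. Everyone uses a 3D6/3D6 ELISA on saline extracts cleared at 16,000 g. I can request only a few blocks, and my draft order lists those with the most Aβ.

I should rewrite that order around plaque compactness and our spin. Total Aβ includes dense cores, which will mostly land in the pellet. Diffuse deposits appear to disperse during homogenisation and stay suspended at 16,000 g. Tissue with less Aβ and fewer small oligomers could therefore supply more signal. At 100,000 g that material should sediment, and the order could flip.

This reasoning rests on limited mouse evidence, and the mechanism is unproven. Human plaques may behave differently, so I need small test pieces first.

1. I will fix the preparation: bead homogenisation at 1:5 in Tris-buffered saline, then one hour at 16,000 g and 4 °C. Rankings obtained with dissimilar buffers, spins or antibodies will not guide me.
2. I will shortlist blocks with abundant diffuse deposits and include cored-plaque blocks for comparison. I need to ask which antibody the bank used, since a protofibril-selective one such as mAb158 can barely stain deposits that 3D6 sees well.
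3. I will extract equal weights, split each supernatant and spin one part at 100,000 g. Dilution series will give me the concentrations C16 and C100, and the sedimentable share is 1 − C100/C16.
4. I will rank blocks by supernatant volume multiplied by the dilution factor that reaches our agreed signal. Only my own measurements can tell me how large any advantage is.
5. If the share is high, I will handle the batch as a suspension, keeping homogenisation constant and mixing as I dispense. I will compare the first and last vials, and fresh with thawed extract. Long-term stability needs a separate test.

The shipping note must tell recipients to mix and avoid spinning again, because clarification could remove much of the signal. It should also say that a strong reading does not demonstrate abundant small oligomers. Any partner who switches antibodies will need to retest this fraction.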